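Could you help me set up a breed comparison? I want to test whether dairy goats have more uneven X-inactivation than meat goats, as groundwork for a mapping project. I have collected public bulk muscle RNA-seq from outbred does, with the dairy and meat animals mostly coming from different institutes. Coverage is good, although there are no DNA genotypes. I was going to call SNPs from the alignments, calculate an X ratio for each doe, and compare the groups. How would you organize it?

The most important job is to establish which ratios can be read as cell fractions. A minority of public samples are imbalanced on autosomes too. The reason is unsettled, although pooling, contamination and chimerism are candidates. Such samples can survive bias filters and give narrow intervals across the whole X. If one institute contributed more of them, you could find a false breed difference.

1. Call heterozygous SNPs and correct mapping bias. Demand ten reads for each allele, take the deepest site in each gene, and remove sites whose reference fraction, averaged over does, is outside 0.40–0.60.

2. Exclude pseudoautosomal and escape regions. Locate them in does with provisional ratios of at least 0.70 by marking megabase windows that average under about 0.65. Reduce both numbers if few does are skewed.

3. Turn each reference fraction r into x = max(r, 1 − r). Where ten or more SNPs remain, obtain the maximum-likelihood fit of Normal(x; μ, σ) + Normal(x; 1 − μ, σ), restricting μ to 0.5–1.

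4. For every doe, repeat the calling, SNP filtering and fitting on the two goat autosomes that best match the X in size. Change no thresholds. Expect 0.50–0.60 for balanced chromosomes, and confirm that in your collection.

5. Remove any doe with either autosome at 0.60 or above, however clean her X looks. Plot the autosomes against each other and against the X. Three raised values indicate a global effect. A single raised autosome suggests another allelic effect that could reach the X too. Tally the removals by institute and breed.

6. Compare the groups using only the remaining does, whose μ approximates the fraction of cells sharing an active X. Breed and institute remain partly confounded, so give priority to institutes that supplied both types.

Passing this empirical screen does not rule out artifacts confined to the X. You also cannot assign parental origin or reliably separate values below 0.60 from balance. Almost completely skewed does will be missed because their sites look homozygous, so budget for DNA genotyping before mapping.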